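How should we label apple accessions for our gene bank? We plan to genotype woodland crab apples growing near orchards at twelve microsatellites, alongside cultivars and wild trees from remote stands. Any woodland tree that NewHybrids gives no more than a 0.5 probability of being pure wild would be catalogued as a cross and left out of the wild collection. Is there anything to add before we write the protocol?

With only a handful of loci, a pure individual's genotype can be scored as a cross, so your rule might exclude true wild trees. Test it by simulating wild, cultivated, F1, F2 and backcross genotypes from the remote stands and cultivars, and classifying them with identical settings. Trust the panel if it seldom mislabels pure genotypes, finds the simulated crosses, and flags woodland trees far above that error rate whichever accessions are analyzed together. Failing that, try a tighter threshold and keep the flagged trees as "putative crosses" until you have compared them with both reference groups at thousands of SNPs.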